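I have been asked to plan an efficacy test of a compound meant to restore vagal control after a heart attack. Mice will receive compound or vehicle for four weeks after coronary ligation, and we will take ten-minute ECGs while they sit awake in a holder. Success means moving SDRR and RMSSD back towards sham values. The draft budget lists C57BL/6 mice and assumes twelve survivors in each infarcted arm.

The compound can only show a rescue if the vehicle group loses variability. Restrained C57BL/6 mice start so low that even large infarcts may leave both readouts unchanged, so a useful drug could look inert. C57BL/6 × 129 F1 hybrids start three to four times higher and can lose roughly 60–80%, which would give me a deficit to treat.

I will request B6129SF1/J mice aged three to six months. About half may die after infarction, so twelve survivors means about 24 females or 30 males per infarcted arm.

Results differ between laboratories, so I will first record a few hybrids and C57BL/6 mice in our holder after our usual acclimatisation. I want a severalfold gap that disappears ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). The pilot's spread will tell me whether twelve is enough, allowing for a smaller fall and only partial rescue.

I will record on days 3, 7, 14 and 28, and confirm that vehicle mice fall below shams before judging the compound.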